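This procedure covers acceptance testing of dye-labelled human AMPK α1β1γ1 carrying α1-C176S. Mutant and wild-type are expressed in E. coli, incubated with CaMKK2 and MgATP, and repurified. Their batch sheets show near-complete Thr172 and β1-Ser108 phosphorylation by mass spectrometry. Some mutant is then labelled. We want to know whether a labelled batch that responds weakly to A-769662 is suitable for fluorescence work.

Untreated bacterial C176S can respond weakly because it lacks the Ser108 phosphate that wild-type acquires by itself. These batches already have matched phosphorylation, so ordinary acceptance testing applies.

1. Run A-769662 curves on equal amounts of wild-type and unlabelled mutant to isolate the substitution's effect.
2. Compare labelled with mock-labelled mutant to isolate the dye's effect.
3. Check for aggregation by gel filtration, since labelling can destabilise protein.
4. Reject the batch if only labelled protein repeatedly responds poorly, because that implicates labelling.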